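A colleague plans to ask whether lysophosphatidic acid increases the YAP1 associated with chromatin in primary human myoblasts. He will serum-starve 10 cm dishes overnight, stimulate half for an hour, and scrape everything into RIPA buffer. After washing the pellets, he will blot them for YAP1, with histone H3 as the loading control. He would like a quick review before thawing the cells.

Blotting a washed RIPA pellet is routine, but in cultured human muscle cells that extraction removes YAP1 from the pellet. Both lanes could be nearly blank while H3 looks perfect. The essential change is to crosslink the intact cells with dithiobis(succinimidyl propionate), or DSP, which keeps YAP1 there. I would revise the plan as follows.

1. Rinse each dish and add 1 mM DSP in 6 mL PBS for 30 minutes at room temperature. Carry along dishes without DSP.
2. Quench for 15 minutes with 180 µL of 1 M Tris pH 8.0.
3. Extract in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus RNase and protease inhibitors.
4. Spin for 10 minutes at 15,000 × g, then rinse the pellet five times with 400 µL PBS.
5. Sonicate in 100 µL of the same buffer lacking guanidine. Digest with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C.
6. Spin for 30 minutes at 20,000 × g. Cleave the crosslinks with DTT in sample buffer and blot both fractions. About half the retained YAP1 should be released, while histones remain pelleted.

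DSP might also capture YAP1 that was never bound, and the extract contains cytoskeletal and mitochondrial proteins. He therefore needs a mock digest and ChIP-qPCR before writing that stimulation increases binding.

If he also wants to show nuclear entry, ordinary fractionation is suitable, as it follows YAP1 shifts in several human and mouse cell types. Its performance differs among labs, so he should stain matched cultures, and try DSP if clearly nuclear YAP1 comes out soluble.

I recommend going ahead, with crosslinking added before the scrape.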